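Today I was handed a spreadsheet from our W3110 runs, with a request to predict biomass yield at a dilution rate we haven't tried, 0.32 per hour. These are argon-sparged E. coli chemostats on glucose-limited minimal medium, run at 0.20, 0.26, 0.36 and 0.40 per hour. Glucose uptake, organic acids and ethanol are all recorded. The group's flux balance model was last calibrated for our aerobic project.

Could I just block oxygen? That would leave the old ATP maintenance in place, and it's really a balancing term, probably swollen by optimistic respiratory yields. Fast aerobic growth puts the total near 70 mmol/gDW/h. Under argon I expect nearer 20, at practically any of these rates, so my yield would come out low.

Dividing by three won't do either, because the line would keep the wrong shape. I need a new slope and intercept.

So I'll block oxygen, strip out both maintenance terms, and pin growth and succinate to each run's values. Then I'll tune an ATP drain until the lowest feasible glucose uptake matches the spreadsheet. Plotting drain against dilution rate gives an intercept for the maintenance bound and a slope for the biomass reaction. There, ATP, water, ADP, phosphate and protons move together, and building-block ATP stays.

Other groups' findings vary, so I'll hold back acetate, ethanol and formate as a test. If they match, I'll run 0.32 and divide growth by glucose uptake for the yield.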